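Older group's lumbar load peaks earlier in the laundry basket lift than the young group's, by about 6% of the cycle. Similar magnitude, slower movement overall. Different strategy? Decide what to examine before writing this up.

Possibly, but slower movement alone could explain it. A peak 0.6 s into the lift falls at 30% of a 2 s cycle and 24% of a 2.5 s cycle. I'd examine timing first, then coordination.

- Replot in seconds from basket lift-off, and compare phase durations. Slower straightening or placement makes the same peak look earlier.
- Inspect individual curves, since broad or double peaks make timing unstable.
- Hand forces modelled from basket mass can apply full weight too soon, making pickup peaks early and high. This varies between labs, so if you model them, check both groups against measured hand forces or peak pelvis residuals.
- Compare knee and trunk angles and basket distance at lift-off, plus whether the hips rise before the shoulders.
- Estimate the group difference with a confidence interval, with and without duration as a covariate.

If the shift survives these checks and the kinematics differ, call it a different strategy. Otherwise, report similar peak loading with slower movement and an earlier relative peak, provisionally if residuals spike there.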